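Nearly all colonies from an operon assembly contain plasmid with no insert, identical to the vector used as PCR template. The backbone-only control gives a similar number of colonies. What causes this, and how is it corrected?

The cause is almost certainly template carried over from the backbone PCR, since intact plasmid transforms far better than assembled DNA.

- Repeat the PCR with only 0.1 to 1 ng of template per 50 µL.
- Add 1 µL of DpnI for an hour at 37°C, then purify. The template must come from a dam-positive strain such as DH5α, because DpnI needs methylation.
- If background persists, cut the template outside the amplified region before PCR and gel-purify the product.

To confirm, transform equal amounts of treated and untreated backbone without assembly mix. Colonies should nearly vanish after treatment. If the background clears but inserts remain absent, check the overlaps, then try a lower-copy vector with expression repressed at 30°C in case the operon is toxic.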